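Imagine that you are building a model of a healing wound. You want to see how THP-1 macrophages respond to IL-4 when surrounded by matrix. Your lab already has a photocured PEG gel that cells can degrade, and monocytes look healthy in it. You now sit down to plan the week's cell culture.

Most of you would make macrophages on plastic and then embed them. But a cure that is gentle on monocytes may kill many of those macrophages. We suspect free radicals, though the cause is unsettled. So remember the order: gel first, PMA second. Polymerize the gel around suspension monocytes, give them 200 nM PMA for 72 hours, and wash before adding IL-4. They become macrophages after the radicals are gone, and you never have to detach them. Laboratories disagree on how general this is, so check viability and macrophage markers in your own gels.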